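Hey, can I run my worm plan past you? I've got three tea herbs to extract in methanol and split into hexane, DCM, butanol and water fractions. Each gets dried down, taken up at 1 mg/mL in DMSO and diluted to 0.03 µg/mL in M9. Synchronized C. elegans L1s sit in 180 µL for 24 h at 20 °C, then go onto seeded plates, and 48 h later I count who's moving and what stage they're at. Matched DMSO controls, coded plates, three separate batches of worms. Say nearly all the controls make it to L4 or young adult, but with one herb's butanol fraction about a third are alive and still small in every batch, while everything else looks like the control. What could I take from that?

L1s in M9 without food stay arrested, so they all start growing together when they reach the seeded plates. After 48 h at 20 °C, healthy ones should be around L4 or just reaching adulthood. Movement tells you who survived, and stage tells you how well they recovered and developed. A small, moving worm has either grown slowly or stalled.

I did wonder about leftover butanol, but you dry the fraction and then dilute the stock about 33,000-fold. Even if the whole residue were butanol, 30 ng/mL would be far too little to slow a worm, and the other two herbs' butanol fractions look normal. The DMSO is only 0.003%, and it's matched.

So you could conclude that a 24 h exposure to that herb's butanol fraction at 0.03 µg/mL reproducibly delays or arrests larval development in about a third of the worms. With survival like the controls, that's a sublethal effect, and its turning up in the butanol fraction points to fairly polar constituents. The other fractions had no detectable effect at this concentration.

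Report the percentage reaching L4 or beyond in each batch, with survival listed separately and the three batches as your replicates. Next, I'd move the small worms to fresh plates for another day or two to see whether they catch up, which separates delay from arrest, and run a concentration series on that fraction.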